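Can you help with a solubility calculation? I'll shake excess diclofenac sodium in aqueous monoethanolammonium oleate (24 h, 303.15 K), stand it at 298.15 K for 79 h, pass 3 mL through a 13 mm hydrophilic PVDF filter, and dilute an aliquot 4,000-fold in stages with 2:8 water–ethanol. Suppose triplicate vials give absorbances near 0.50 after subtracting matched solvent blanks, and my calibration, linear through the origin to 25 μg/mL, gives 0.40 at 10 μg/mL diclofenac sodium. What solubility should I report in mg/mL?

Report about 50 mg/mL, expressed as diclofenac sodium at 298.15 K.

Your calibration slope is 0.40 divided by 10 μg/mL, or 0.040 per μg/mL. An absorbance of 0.50 therefore corresponds to 12.5 μg/mL, comfortably within the linear range. Multiplying by 4,000 gives 50,000 μg/mL, or 50 mg/mL, and the matched blanks already account for solvent absorbance.

Adsorption to the filter would bias the result downwards, but the amounts make it negligible here. Your 3 mL contains about 150 mg of dissolved drug, so even a 1% loss would require the membrane to retain 1.5 mg. A 13 mm hydrophilic PVDF filter has only about a square centimetre of low-binding membrane and might take up tens of micrograms as a rough estimate. That could matter for a dilute solution, but you are filtering before dilution.

Calculate each vial separately, and give the mean and standard deviation together with the monoethanolammonium oleate content of the solvent.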